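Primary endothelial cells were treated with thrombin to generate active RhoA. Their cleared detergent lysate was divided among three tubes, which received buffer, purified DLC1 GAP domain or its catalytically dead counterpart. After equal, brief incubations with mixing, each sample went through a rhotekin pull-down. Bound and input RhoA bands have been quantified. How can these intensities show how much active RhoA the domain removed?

Divide each bound band by its input. With unsaturated detection, bound intensity is B = aNf and input intensity is I = bN, where N is total RhoA, f is its active fraction, and a and b are shared constants. Thus R = B/I is proportional to f, and the fraction removed is 1 − R(GAP)/R(buffer). The dead domain should give approximately zero.

In intact endothelium, this average can conceal inhibition confined to the basal membrane, which requires imaging. Here the domain acted in mixed lysate, where no basal compartment exists, so the ordinary ratio answers the question.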